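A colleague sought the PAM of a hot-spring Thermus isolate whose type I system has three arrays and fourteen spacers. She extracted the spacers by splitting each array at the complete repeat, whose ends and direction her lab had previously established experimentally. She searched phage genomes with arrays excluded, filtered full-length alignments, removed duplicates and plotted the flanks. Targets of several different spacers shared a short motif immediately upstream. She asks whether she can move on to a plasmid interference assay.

Yes, she can go ahead. Small arrays cause trouble when software has to infer the repeat from a few imperfect copies, because it may leave repeat bases on every spacer, inflating mismatches and displacing the flanks. Her spacers were cut at an experimentally established, complete repeat, so that inference never took place and no trimming is called for.

The search was sound, and the motif has independent support in the expected position for type I. She should test one protospacer with the candidate PAM and with a mutated version, alongside a plasmid lacking the target.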